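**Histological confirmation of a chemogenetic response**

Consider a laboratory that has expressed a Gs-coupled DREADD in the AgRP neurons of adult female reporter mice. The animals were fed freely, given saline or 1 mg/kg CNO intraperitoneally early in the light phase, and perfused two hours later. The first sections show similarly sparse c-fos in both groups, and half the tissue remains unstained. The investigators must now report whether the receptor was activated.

Reporting a failed receptor would mistake the absence of one marker for the absence of signalling. Although CREB helps control Fos transcription, its phosphorylation does not ensure that c-fos appears. AgRP neurons can respond to Gs with phosphorylated CREB (pCREB) and drive prolonged feeding while c-fos stays at baseline. The familiar c-fos response belongs to Gq, which has little apparent effect on pCREB here.

The remaining sections should therefore be immunostained for pCREB and the receptor's tag. For every mouse, regardless of its c-fos count, divide the number of pCREB-positive reporter cells by the total number of reporter cells and multiply by 100. Compare CNO with saline, and add reporter-only mice given CNO to exclude a drug effect. Tissue taken after a 20-hour fast verifies the pCREB stain, while Gq-activated tissue verifies the c-fos stain. Higher pCREB than in both negative controls supports activation.

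Support for this pattern is limited to a narrow set of conditions. Small or later c-fos responses remain possible, so examine both markers whenever the construct, timing or cell population changes.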